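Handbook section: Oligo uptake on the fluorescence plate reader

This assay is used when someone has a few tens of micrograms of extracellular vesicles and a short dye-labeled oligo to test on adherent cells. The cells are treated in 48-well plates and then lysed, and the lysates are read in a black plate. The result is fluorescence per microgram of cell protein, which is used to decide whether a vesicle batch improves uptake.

1. Freeze-thaw 15–50 µg of vesicles three times with 1 nmol of oligo in 20 µL of DMEM. The small volume favors loading, and DMEM can go straight onto cells.
2. Transfer the complete mixture to the well, for 250 µL in total. Do not ultracentrifuge it first, because at the low end of this range one spin can cost almost the entire signal and make a good batch fail.
3. Give reference wells vesicle-free DMEM with 1 nmol of oligo in the same final volume. Both treatments must be 4 µM, since unloaded oligo contributes fluorescence.
4. Include untreated and lipofected wells to show background and confirm detection.
5. After four hours, wash the cells thoroughly and lyse them. The reader counts any dye left behind.
6. Normalize to protein and subtract the reference value. The remainder is vesicle-dependent signal, which may include surface binding.
7. If reference wells are very bright, or the loaded dose must be known, purify a larger batch. Compare capture bead fluorescence before and after cleanup, because data on these losses are scarce and your recovery may differ.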